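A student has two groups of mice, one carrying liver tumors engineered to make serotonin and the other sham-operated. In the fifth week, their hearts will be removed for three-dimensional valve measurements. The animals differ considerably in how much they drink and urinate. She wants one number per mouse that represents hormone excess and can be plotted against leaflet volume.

We can derive that number by following the secreted serotonin.

It travels from the liver through the right heart to the lungs, which remove much of it. Peripheral blood may therefore show little excess, while puncturing the right ventricle endangers the valves. That leaves urine.

At steady state, roughly:

excreted surplus = extra 5-HIAA + extra conjugates + extra unchanged serotonin.

Nothing forces these terms to grow proportionally. In patients the first dominates, but in mice it can barely move despite valve remodeling. Glucuronidation is a plausible, unproven reason. Unchanged serotonin, though present only in traces, can rise severalfold, so measure that by HPLC with electrochemical detection.

If a mouse excretes an amount S in volume V over its final 24 hours, the concentration is S/V. Creatinine's concentration is C/V, so dividing cancels the volume. Taking logarithms turns fold changes into differences:

y = ln[serotonin (nmol/L) ÷ creatinine (mmol/L)].

The fold excess is then exp(mean tumor y − mean sham y).

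Because laboratories report differing outcomes, confirm that y exceeds your own sham values and increases with right valve volume.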